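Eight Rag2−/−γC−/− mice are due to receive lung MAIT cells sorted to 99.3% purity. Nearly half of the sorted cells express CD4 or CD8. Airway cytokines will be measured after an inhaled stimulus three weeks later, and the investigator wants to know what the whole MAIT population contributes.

Endpoint composition depends on both starting cells and later growth. Rare conventional cells can grow to around a tenth of the graft, so they need removing. Likewise, antibody binding at the outset need not mean absence after expansion: brief CD4 and CD8 depletion clears contaminants but largely preserves eventual MAIT frequency and subsets, for unknown reasons.

Hence, administer 0.1 mg of each antibody intraperitoneally on days 2 and 5 only, and analyse CD4+, CD8+ and double-negative cells at week three. Modest shifts remain possible, so check against untreated recipients.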